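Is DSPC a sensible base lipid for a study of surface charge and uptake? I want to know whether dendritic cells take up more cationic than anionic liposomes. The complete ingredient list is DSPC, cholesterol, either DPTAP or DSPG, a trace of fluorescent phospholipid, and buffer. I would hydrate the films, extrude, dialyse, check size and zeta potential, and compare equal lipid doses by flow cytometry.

Stay with DSPC and run the comparison as you describe. It is a standard base lipid, and using it in both arms leaves the charged lipid as the ingredient that differs.

You may come across advice to replace it with DOPC in very similar recipes. That applies when calcitriol is dried into the film. Those DSPC liposomes come out of extrusion and dialysis with around 2% of the drug, whichever of your two charged lipids they contain, compared with around 60% for DOPC. Size and zeta potential give no warning, so people delivering calcitriol need to measure it in each batch and dose accordingly.

Your ingredient list contains no calcitriol or other drug. The particles themselves are what you are dosing, and size and charge are the very properties your question depends on.

Take the ordinary care over an uptake experiment by confirming similar diameters, correcting for any difference in brightness between stocks, and gating on live cells. Then put both DSPC formulations on the cells at equal lipid concentrations.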